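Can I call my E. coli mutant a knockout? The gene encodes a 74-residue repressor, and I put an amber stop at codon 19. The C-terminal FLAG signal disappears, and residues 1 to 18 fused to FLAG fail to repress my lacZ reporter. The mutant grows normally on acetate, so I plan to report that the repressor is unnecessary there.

Not yet. A peptide that short may work unmodified yet fail with FLAG attached, and your blot cannot see it untagged. This has little documentation, so test it yourself.

Assay the exact untagged amber allele alongside wild type, empty vector and a null making no peptide, such as a codon 2 stop without downstream in-frame starts. Using normalized lacZ signals, calculate (null − mutant)/(null − wild type). Near zero supports lost repression, while near one means repression survives. Then grow the null on acetate before calling the repressor unnecessary.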